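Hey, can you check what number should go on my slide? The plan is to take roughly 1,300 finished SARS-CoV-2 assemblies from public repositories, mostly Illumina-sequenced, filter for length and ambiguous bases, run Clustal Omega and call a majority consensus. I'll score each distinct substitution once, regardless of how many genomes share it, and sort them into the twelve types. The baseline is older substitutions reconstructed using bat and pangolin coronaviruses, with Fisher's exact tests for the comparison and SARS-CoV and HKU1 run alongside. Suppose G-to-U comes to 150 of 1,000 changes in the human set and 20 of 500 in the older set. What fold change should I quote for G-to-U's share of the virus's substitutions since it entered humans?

A finished assembly reports the consensus of many reads at each position, often hundreds or more. Illumina miscalls typically affect well under 1% of bases, and oxidative damage during library preparation, which does produce G-to-T reads, normally affects only a small minority of the molecules covering a site. These errors matter when you call rare variants within a sample, but they seldom win the vote and enter an assembly.

Counting each distinct substitution once does give an occasional error the same weight as a widespread mutation, so I considered whether sequencing could account for your excess. To bring the human share down to the baseline, roughly 115 of your 150 G-to-U changes would have to be false, with almost no false calls of other types. That isn't plausible for finished, filtered genomes. Even ten false G-to-U calls would only reduce the ratio to about 3.5.

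Your shares are 150/1,000, or 15%, and 20/500, or 4%, so **quote 3.75-fold, or "nearly fourfold"**. The approximate 95% confidence interval is 2.4 to 5.9, with most of the uncertainty coming from having only 20 events in the older set. Fisher's test will be highly significant, even after correction for twelve types, but its odds ratio of about 4.2 is a different quantity from the fold change in share.

For the slide, I'd write: "G-to-U makes up 15% of SARS-CoV-2 substitutions in humans, versus 4% of older substitutions, a nearly fourfold increase."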